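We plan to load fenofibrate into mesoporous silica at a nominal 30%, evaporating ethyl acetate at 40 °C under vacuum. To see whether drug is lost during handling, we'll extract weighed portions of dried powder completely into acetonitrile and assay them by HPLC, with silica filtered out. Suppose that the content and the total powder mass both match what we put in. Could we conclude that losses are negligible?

Silica in the column would be the obvious concern, but your filtration removes it.

You are concentrating a solute onto a carrier at low temperature, where early saturation can produce crystals ahead of adsorption. That is probably why fenofibrate prepared this way releases more slowly than powder made by atmospheric boiling followed by vacuum drying.

To mislead you, however, the measurement would have to depend on the drug's physical form. Complete extraction dissolves crystalline and amorphous fenofibrate alike, so crystals may well be present without changing the total. Yes, you could conclude that losses are negligible within your assay's precision. Evaporate at 40 °C as planned, and report recovery as content multiplied by powder mass, divided by drug added.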